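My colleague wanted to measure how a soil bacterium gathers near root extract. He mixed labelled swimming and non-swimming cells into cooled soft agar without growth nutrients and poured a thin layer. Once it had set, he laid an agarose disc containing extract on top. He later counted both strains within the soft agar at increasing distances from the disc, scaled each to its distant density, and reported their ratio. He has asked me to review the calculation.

The calculation can stand. I would question a non-swimming reference if cells had been pipetted around an existing plug, since they can then be stranded outside a stagnant layer that swimmers readily enter. In this experiment, both strains were spread through the agar before the disc arrived. The non-swimmers already occupied the positions nearest the source and give a usable baseline there.

He should keep dividing the scaled swimmer density by the scaled non-swimmer density at each distance, and report values above one as enrichment near the disc.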